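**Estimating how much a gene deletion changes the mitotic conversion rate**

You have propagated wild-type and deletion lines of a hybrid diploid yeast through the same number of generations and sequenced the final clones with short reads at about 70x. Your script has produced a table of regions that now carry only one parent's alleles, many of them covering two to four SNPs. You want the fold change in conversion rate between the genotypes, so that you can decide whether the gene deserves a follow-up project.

**Likely trouble:** The smallest entries may be genotyping artifacts. Across tens of thousands of markers, occasional miscalls can rival the number of real events, and adjacent SNPs can fail together because they share reads. Good coverage, unique mapping and indel realignment do not rule this out. A false background common to both genotypes pulls their ratio toward one, while an uneven background can create a difference.

**Remedy:** Repair the counts before comparing them.

1. Restrict both groups to one set of markers, heterozygous in the founders and callable throughout. Rebuild the same-parent runs, setting aside any whose depth indicates deletion or chromosome loss.
2. Require ten or more SNPs per run before any merging. Keep smaller runs in a candidate file, with no mechanism attached and no contribution to the rate.
3. Sequence all four spores of a tetrad from several lines of each genotype. A real tract segregates 4:0, whereas 2:2 or an occasional 3:1 contradicts the diploid call.
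4. For each SNP count, divide contradicted tracts by tested tracts. Adopt the lowest threshold at and above which none fail. With n independent tracts passing, the 95% upper error bound is about 3/n.
5. Apply this threshold to all comparably sequenced lines, including mutants that sporulate poorly.
6. Divide each line's accepted internal tracts by its generations. Divide the mutant mean by the wild-type mean, and resample whole lines to obtain an interval.
7. Recalculate the ratio at several thresholds. An effect that appears only with tiny runs needs spore or Sanger confirmation, reported separately, before it justifies a project.

**Limits:** Ten has a narrow empirical basis, so let your spores decide, particularly with a different caller or marker density. The ratio omits real short conversions, and accumulated tracts need not each represent one repair event.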